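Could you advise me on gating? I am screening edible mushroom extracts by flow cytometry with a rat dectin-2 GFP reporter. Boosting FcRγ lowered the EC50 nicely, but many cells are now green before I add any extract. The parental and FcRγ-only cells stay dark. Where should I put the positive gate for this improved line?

People usually gate above untreated cells, but yours are probably already responding to glycans in the culture, which extra FcRγ makes detectable.

Before gating, grow them in 25 mM mannose, 25 mM galactose or normal medium for 48 hours so old GFP can fade. Measure after a 16-hour mock stimulation. Dimming with mannose alone supports self-recognition, provided an unrelated pathway still responds normally.

Also check that the line really improved. Sensitization can add enough noise to blur doses, so compare the maximum mutual information between dose and GFP with and without extra FcRγ.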